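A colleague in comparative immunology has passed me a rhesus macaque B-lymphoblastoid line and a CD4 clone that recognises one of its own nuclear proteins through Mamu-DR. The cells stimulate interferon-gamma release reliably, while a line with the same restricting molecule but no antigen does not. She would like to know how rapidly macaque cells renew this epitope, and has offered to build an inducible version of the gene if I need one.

I can probably spare her the cloning. A freshly induced protein may take days to accumulate enough to feed class II, whereas her line is already stocked.

In human lymphoblastoid cells, prolonged cold acid can wipe out detectable class II epitopes along with class I, and presentation then resumes. I cannot assume that for macaque cells, so a pilot comes first.

I will rinse in PBS, leave the cells for 20 minutes on ice in pH 3.1 buffer (0.131 M citric acid, 0.066 M Na2HPO4), then flood with complete medium and wash several times. Recognition should be almost gone, viability should hold during reculture, and adding peptide should restore stimulation. If recognition persists, I will adjust the exposure.

Then I can follow recovering and untreated cultures over hours and days. To stop the clock, every sample gets 1% paraformaldehyde and then 0.2 M glycine, for 10 minutes each, followed by washing. With the 18-hour assay titrated below saturation, I will plot (treated − negative line)/(untreated − negative line) against time.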